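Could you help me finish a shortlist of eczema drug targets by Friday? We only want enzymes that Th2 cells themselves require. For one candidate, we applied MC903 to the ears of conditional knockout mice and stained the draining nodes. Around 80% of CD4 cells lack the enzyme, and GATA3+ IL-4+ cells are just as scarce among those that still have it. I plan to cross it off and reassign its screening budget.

Mark it as unresolved. Losing the enzyme from most cells may remove the IL-4 that the remainder need, so even an essential enzyme could produce your tie.

Build chimeras with half mutant and half wild-type marrow, using congenic markers to separate both donors from the host. This should raise competent cells from 20% to 60%. Apply MC903 after at least eight weeks, and compare the donors' Th2 frequencies, paired by animal. Keep the target if enzyme-negative cells fail while wild-type cells respond well. Drop it if both respond normally. If both struggle, increase the wild-type share before deciding.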